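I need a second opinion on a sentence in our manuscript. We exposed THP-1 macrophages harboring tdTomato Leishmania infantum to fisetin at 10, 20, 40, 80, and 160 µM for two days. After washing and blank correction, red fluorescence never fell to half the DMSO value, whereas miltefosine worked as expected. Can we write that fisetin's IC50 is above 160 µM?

Not yet, because fisetin may be supplying the light. Flavonol aglycones can register in the red channel at tens of micromolar, even in washed, blank-corrected macrophages, and hide parasite loss. Miltefosine cannot control for that.

Repeat the series on chamber slides, stain with Giemsa, and count amastigotes across 200–500 macrophages per culture. Report the fitted concentration that halves the infection index (percent infected × mean amastigotes per infected cell) relative to DMSO. Keep plate readings only at doses where fisetin leaves washed, uninfected cells within DMSO variation and infected signal is not climbing.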